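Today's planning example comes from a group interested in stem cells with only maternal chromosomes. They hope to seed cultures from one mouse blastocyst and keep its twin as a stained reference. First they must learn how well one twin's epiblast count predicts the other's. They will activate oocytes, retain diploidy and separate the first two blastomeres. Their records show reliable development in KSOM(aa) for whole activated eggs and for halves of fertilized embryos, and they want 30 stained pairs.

A quick estimate from those records could promise thirty pairs and deliver hardly any. Halves of parthenotes can largely fail in a KSOM(aa) that suits both recorded groups. They usually survive the separation itself, so you get no early warning.

The most important decision, then, is to choose the medium using the split parthenotes themselves. Begin with SAGE 1-Step and at least one other commercial single-step human IVF medium, such as Global. There is no established winner. Assign about 25 split parthenotes to each from shared activation batches, and include intact parthenotes and, ideally, split fertilized embryos. If only the parthenote halves fail, try another medium. Healthy controls cannot vouch for it.

Split within five hours of first cleavage. Put each blastomere in 75 µL in a round-bottomed 96-well plate. Culture for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.

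Now tally pairs with two, one or no blastocysts in each medium, and call the fraction with two q. Only then fix the collection at 30/(a × s × q × r) oocytes, where a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, and r is pair recovery through imaging. Enter a lower confidence bound for q.

Stain for NANOG, SOX17 and CDX2 to count epiblast, primitive endoderm and trophectoderm. For each lineage, divide the higher sister's count by the lower. Expect around two for epiblast and near one for trophectoderm, and do not read imbalance alone as bad culture. Small counts inflate ratios, so compare with random binomial partitioning and list zeros separately.

Remember that this failure is known from one laboratory using B6C3F1 oocytes, homemade medium and atmospheric oxygen. Its cause is unknown. Commercial KSOM(aa), low oxygen, microdrops and other strains remain untested, and your pilot tells you what holds at your bench.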